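In hyperscanning games where two people try to press together after a shared cue, simply reacting as fast as possible often wins. The conventional rule awards a win when the gap between response times (RTs) is below (RT1 + RT2)/8. When adult couples choose their own strategy, expect racing to be common and to win somewhat over half of trials. Deliberately delaying scores higher still, and it widens the margin without necessarily shrinking the gap. Win rate alone therefore doesn't tell you how well partners coordinate. Results differ between labs, so check your own task.

Racing may win because speeded reactions are similar even without coordination. Alternatively, racers may be coordinating, by settling on speed as a shared strategy and adjusting to feedback.

Pilot the game and inspect RT distributions and raw gaps alongside wins, to see how many pairs race and how often they win. Rescoring trials from racers who never played together estimates how often speed wins without adjustment to that partner.

One workable way to penalize speed is to narrow the margin smoothly for fast responses:

1. Measure each RT in seconds from the cue.
2. For RTs below 1.6 s, compute A = (exp(RT) − 1)/2.5. Otherwise, set A = RT. These constants give a nearly smooth join and are not established optima.
3. Award a win if |RT1 − RT2| < (A1 + A2)/8, keeping the gap in raw times.
4. Allow time for deliberate responses. A 5 s planning period at the start of each trial and a 6 s timeout work. Penalize premature and missing presses.
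5. Tell players that responding fast makes the task harder, but withhold the formula and breakpoint.

At RTs of 0.3 s, this cuts the margin from 75 to 35 ms. Whether it reduces racing, improves coordination or changes interbrain coherence isn't established. It has been used with men in dual fMRI, so don't count on the same behavior in other groups or with fNIRS or EEG.

The penalty leaves slow responses their wide margins. Under either rule, if slow pairs win more without smaller gaps, don't read their extra wins as closer synchrony. Report raw gaps and RTs together, since a small gap alone doesn't prove coordination either.

Keep the conventional rule if racing is rare or seldom wins, or if you need an exact replication, and report how often pairs raced. If racing is common and often wins, and you want deliberately timed responses, try the penalty and warning together, then pilot again.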